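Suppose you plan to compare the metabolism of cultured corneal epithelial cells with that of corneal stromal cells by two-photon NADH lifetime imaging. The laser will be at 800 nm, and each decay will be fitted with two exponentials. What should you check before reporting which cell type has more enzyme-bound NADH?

**Possible fault.** The laser setting can create an apparent metabolic difference. In neonatal human keratinocyte monolayers, mean lifetime climbs from roughly 1 ns at 725 nm to 1.5 ns at 810 nm, even with good fits. Keratin emission counted as bound NADH is the suspected cause. Corneal epithelium is also rich in keratin, so it needs its own check.

**Test.** Record identical fields at 725, 750, 780 and 810 nm with matched power and pulse width and similar photon counts. Include dermal fibroblasts in the same buffer. Return to 725 nm to look for photodamage.

**Interpretation.** A climb confined to your cells reveals the problem but leaves the emitter unknown. If fibroblasts climb too, or your cells stay near 1.5 ns, the test is inconclusive and you should assume interference. Short, steady lifetimes support ordinary analysis at 725–750 nm without excluding a constant background.

**Action.** For affected cells, try one wavelength within 720–750 nm, below any climb, and collect near 470 nm. This has not been shown to improve metabolic estimates, so call the ratios apparent and confirm any difference by oxygen consumption.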